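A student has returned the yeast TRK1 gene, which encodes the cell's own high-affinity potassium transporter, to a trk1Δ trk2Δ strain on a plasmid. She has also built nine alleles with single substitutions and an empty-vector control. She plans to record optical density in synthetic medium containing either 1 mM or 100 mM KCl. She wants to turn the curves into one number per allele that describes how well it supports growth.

Begin with how a curve arises. During exponential growth, OD(t) = OD(0) × exp(μt), so the growth rate μ is the slope of ln(blank-corrected OD) against time.

When potassium is limiting, μ depends on total uptake, which is the host's background uptake plus whatever the plasmid supplies. At concentration K, the plasmid's benefit is therefore D(K) = μ(unmutated) − μ(empty vector). At 100 mM, background uptake is enough and D approaches zero. If K is too low for even the unmutated protein, D is also zero. A useful assay lies between these limits.

The lower limit depends on the protein. Full-length hERG helps only slightly, probably because a depolarisation-activated channel is mostly shut in yeast. Its D is near zero at 1 mM, and selection belongs just below the host's growth threshold, at roughly 5–10 mM. That range varies between laboratories and has to be checked by titration.

Here the plasmid encodes Trk1, the very transporter that lets normal yeast grow on scarce potassium. At 1 mM it supplies ample uptake while the background supplies too little. D should be large, so the student's usual concentration is right, and she can proceed.

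1. Pregrow all strains with 100 mM KCl and wash thoroughly to remove carried-over potassium.
2. Inoculate both media at OD 0.05. Include a short KCl series for the two controls to confirm their separation in this medium.
3. Record the curves and fit μ over the exponential portion of each.
4. At 1 mM, calculate S = [μ(allele) − μ(empty vector)] / [μ(unmutated) − μ(empty vector)].
5. Check that all strains grow similarly at 100 mM, since poor growth there suggests toxicity or an unhealthy culture.

A score near one means normal growth support, and a score near zero means no detectable rescue. Because the denominator is large, ordinary measurement noise has little effect on that distinction.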